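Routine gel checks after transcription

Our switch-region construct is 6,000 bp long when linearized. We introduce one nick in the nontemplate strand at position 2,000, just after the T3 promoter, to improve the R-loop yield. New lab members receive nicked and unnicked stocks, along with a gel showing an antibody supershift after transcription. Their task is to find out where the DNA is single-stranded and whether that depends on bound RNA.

1. Set S1 low enough to spare most nicked, untranscribed DNA, because it can cut opposite nicks.
2. Digest with RNase H and S1 simultaneously to catch short-lived gaps. Do not assume that the duplex reforms, since the freed strand may remain self-paired while RNA removal bares the template.
3. Omit nicking, transcription and each enzyme in turn, because strong gap cleavage needs them all.
4. Read a new 2,000 bp band and a smear around 3,800 to 3,900 bp as evidence of gaps. They begin at the nick but end at varying positions.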